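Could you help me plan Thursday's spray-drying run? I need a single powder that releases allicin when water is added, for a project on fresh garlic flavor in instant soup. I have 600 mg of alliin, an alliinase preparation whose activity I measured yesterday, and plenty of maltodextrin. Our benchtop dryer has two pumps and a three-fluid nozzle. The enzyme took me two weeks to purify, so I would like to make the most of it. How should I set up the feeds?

Most people would first put that precious enzyme in the inner channel to shield it from heat. Put it in the outer channel, and send the alliin through the inner. Alliinase survives mild drying in maltodextrin well, and the larger danger is making allicin too early. With enzyme inside, expect to lose a fifth or more of your yield, probably because alliin diffuses into the core, where the enzyme remains wet and working longest.

Make two 100 mL feeds, each containing 3% maltodextrin. Add 120 mg of alliin to the inner feed and about 12 mg of enzyme to the outer, adjusting for its activity. Pump each at 2.5 mL/min, with a 120 °C inlet and an outlet no hotter than 50 °C. Seal the powder promptly against humidity.

Dissolve a sample and assay allicin after an hour. The ceiling is 0.46 mg per mg of alliin. The evidence for this layout is narrow, so check that your powder matches a blend of separately dried ingredients at the same loadings. If it falls short, add fresh enzyme to the solution. Recovery means enzyme was limiting, while no recovery means alliin was already lost.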